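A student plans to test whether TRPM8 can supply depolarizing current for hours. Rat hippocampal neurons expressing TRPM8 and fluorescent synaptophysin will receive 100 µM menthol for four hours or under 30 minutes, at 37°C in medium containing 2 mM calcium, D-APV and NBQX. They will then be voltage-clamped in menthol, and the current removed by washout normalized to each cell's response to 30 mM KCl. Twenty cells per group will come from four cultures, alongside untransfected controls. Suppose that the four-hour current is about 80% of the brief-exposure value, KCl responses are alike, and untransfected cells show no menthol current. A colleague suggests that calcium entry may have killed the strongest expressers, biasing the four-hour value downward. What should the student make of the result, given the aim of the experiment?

I first ask what separates the groups besides exposure time. The four-hour cells have had longer to die, and calcium entry through TRPM8 could preferentially remove strong expressers. Normalizing to KCl wouldn't cancel that, because the KCl response doesn't measure TRPM8 expression, and similar responses only reassure me about the survivors. But losing strong expressers would lower the four-hour value, so correcting for it would strengthen the case for persistence. It could explain some or all of the 20% gap, but it cannot create the current that remains.

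Could the comparison flatter that current instead? Hours of depolarization might shrink the KCl denominator, but those responses are alike. An endogenous menthol response is also ruled out by the untransfected controls. The brief group may already have undergone rapid desensitization, so I read 80% as relative to that early level, which suits this question.

I would conclude that TRPM8 still supplies substantial depolarizing current after four hours, which meets the aim. The colleague's point limits only the interpretation of the small decline, which shouldn't be attributed specifically to desensitization. Counting fluorescent neurons before and after exposure would matter if the student also wanted to claim that the treatment is harmless.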